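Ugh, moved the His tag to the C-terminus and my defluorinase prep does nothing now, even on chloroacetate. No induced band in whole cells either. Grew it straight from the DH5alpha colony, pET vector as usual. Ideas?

It's almost certainly the strain. DH5alpha has no T7 RNA polymerase, so it can't express from a pET promoter, which explains both the missing band and the dead prep. Miniprep the plasmid and transform it into BL21(DE3).

Grow a few mL to an OD600 of about 0.6, add 0.5 mM IPTG, and compare uninduced and induced cells on a gel after three hours at 37 °C, with your old construct alongside. If the band is back, scale up under your usual conditions. Send some of the miniprep for sequencing meanwhile.

If it still misbehaves in BL21(DE3), the symptom tells you where to look:

1. No band suggests that recloning disturbed the start codon, reading frame or ribosome binding site spacing. If the sequence is right, removing the N-terminal tag may have weakened translation, so make the first several codons more AT-rich.
2. Active lysate with nothing binding to nickel usually means the native stop codon is still there or the tag is out of frame. Either takes one mutagenesis PCR to fix.
3. An insoluble or inactive band suggests the new tag disrupts folding or dimerization. Try 18 °C overnight, then a short flexible linker, or return to the N-terminal tag with a TEV site.

Test the cleared lysate on chloroacetate before running a column, so you don't lose another prep.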